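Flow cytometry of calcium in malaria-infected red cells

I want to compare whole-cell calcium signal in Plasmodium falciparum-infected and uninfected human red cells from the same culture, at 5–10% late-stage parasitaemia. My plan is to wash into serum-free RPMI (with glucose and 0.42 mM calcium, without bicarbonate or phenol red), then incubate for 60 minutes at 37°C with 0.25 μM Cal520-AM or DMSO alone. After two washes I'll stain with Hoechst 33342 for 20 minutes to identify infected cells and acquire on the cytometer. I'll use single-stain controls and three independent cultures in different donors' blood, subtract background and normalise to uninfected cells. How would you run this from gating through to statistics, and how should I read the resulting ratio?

Cal520 brightens on binding calcium after esterases trap it inside cells. Your 0.42 mM external calcium is below plasma's roughly 1.2 mM ionised level, so could the medium shape the comparison? It is still thousands of times the resting cytosolic concentration, glucose keeps the calcium pumps supplied, and it matches ordinary RPMI culture conditions. Both populations also share the same tube. The medium is therefore a reasonable choice and needs no change.

Gate red cells on forward and side scatter, select singlets by area against height, and separate Hoechst-negative cells from the bright late stages, keeping any dim rings apart. Set compensation with your single stains and collect about 100,000 cells, giving roughly 5,000–10,000 infected events. Keep the timing after loading consistent.

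For each population, subtract its own median green fluorescence in the Hoechst-stained DMSO sample from its Cal520 median. Check that uninfected cells sit clearly above background, then divide infected by uninfected. Average technical replicates to give one ratio per donor, test the three log ratios against zero with a one-sample t-test, and report all three with their geometric mean and confidence interval.

Expect a ratio above one. Read it as the fold difference in whole-cell calcium-dependent fluorescence, which includes the parasite's compartments and depends on dye loading, so a ratio of three means three times the signal rather than three times the host cytosolic calcium concentration.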